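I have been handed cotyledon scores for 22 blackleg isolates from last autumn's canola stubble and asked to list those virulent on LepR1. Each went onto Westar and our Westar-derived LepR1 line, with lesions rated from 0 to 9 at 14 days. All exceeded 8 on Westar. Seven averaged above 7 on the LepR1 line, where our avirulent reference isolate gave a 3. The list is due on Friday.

I could list everything above 6, but that would blame the fungus for something the plant may be doing. A Westar background can weaken LepR1 until an avirulent isolate scores 7 or 8. My reference's 3 doesn't settle this, because some isolates are still stopped on a weak line while others get through.

So I need those seven on verified, homozygous Topas-LepR1, where the gene is expressed strongly. I'll check that line with several known avirulent isolates, expecting roughly 2–5, and a virulent one, expecting above 8, and set my cutoff from them. Everything also goes onto plain Topas, and I'll repeat any test that fails to exceed about 8 there by day 14. I'll read about 32 lesions on eight seedlings at days 10 and 14, watching for mixed reactions or late collapse.

Disease approaching that on plain Topas will mean virulence. Clear resistance, with the parent fully diseased, will mean avirulence. On Friday, all seven go down as undetermined, since I can't yet support either call.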